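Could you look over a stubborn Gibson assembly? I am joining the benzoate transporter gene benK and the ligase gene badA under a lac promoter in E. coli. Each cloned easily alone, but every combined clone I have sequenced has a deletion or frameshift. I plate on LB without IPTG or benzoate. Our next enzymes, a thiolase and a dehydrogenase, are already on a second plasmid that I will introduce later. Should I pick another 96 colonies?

I would put that effort into a four-gene plasmid. Your promoter leaks, and yeast extract can supply traces of benzoate derivatives. Correct clones probably lock their CoA into benzoyl-CoA, which E. coli cannot use, leaving you to pick the broken ones.

1. Amplify the thiolase and dehydrogenase genes from your second plasmid. Their products hydrolyze more readily, returning CoA. Even slow turnover may keep up with trace substrate.
2. Insert them before or during the step that joins benK and badA, so that no intermediate carries only that pair. The copies on the second plasmid can stay.
3. Sequence a few clones and assay benzoyl-CoA formation, since a dead ligase would also permit survival.
4. Compare growth with a transporter-free control over a benzoate series, with and without IPTG. Extra sensitivity supports working uptake, and sensitivity without IPTG indicates leak.

Despite its size, this plasmid should be easier to recover. The support is qualitative and the mechanism unmeasured, but you can probe it by comparing recovery of your original assembly on defined medium and LB.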